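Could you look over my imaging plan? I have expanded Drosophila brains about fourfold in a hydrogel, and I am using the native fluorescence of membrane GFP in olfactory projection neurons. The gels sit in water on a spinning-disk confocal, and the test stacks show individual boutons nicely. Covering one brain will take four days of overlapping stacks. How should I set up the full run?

Most people would just turn down the laser. Do that, but GFP also fades while waiting at room temperature, so late stacks can still lose boutons. Put 1% (w/w) EDTP (Quadrol, not EDTA) in both the expansion and imaging water, at 1 g per 99 g. It brightens GFP and slows fading, but washes out in plain water. Let the gel equilibrate, then remeasure its expansion factor. Protection is partial and multiday evidence is thin, so rehearse on spare gels with and without it, and repeat your first stack at the end.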